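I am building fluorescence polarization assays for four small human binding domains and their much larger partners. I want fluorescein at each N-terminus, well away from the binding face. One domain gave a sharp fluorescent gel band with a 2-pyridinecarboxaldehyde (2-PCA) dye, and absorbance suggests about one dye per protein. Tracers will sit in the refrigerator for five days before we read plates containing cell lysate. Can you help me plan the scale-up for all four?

Compare reagents on all four domains before scaling up. Absorbance gives only an average, and a gel cannot locate the dye. Depending on the protein, a 2-PCA can bind durably somewhere besides the terminus or a lysine, possibly on your binding face. Dye that detaches will also depress polarization.

1. Check for blocked termini, which cannot react, and for proline at position two, which defeats 2-PCAs and triazolecarbaldehydes.

2. Gather several 2-PCAs, a triazolecarbaldehyde and, if you can tolerate some risk of lysine labeling, an oxazoline, 2-ethynylbenzaldehyde or benzaldehyde plus cyanoborohydride.

3. Run each pairing in phosphate at pH 7.5 with 50 µM domain and 100 equivalents, allowing 23 hours at 37 °C. Limit ethynylbenzaldehyde to 10–25 equivalents and accept the lower conversion.

4. Book a mass spectrometer. Measure intact masses straight after reaction and after dialyzing for 24 hours at 4 °C. Score the one-label signal as a share of all forms, counting unlabeled protein, and tally multiple labels separately. Flag 2-PCA peaks 18 Da over the dehydrated mass as possible side products.

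5. Give most attention to any domain that keeps extra labels. Its one-label molecules may have retained only the wrong attachment, so purifying them is no remedy. Have them digested and mapped by tandem mass spectrometry, or drop the pairing. The evidence for this behavior is slim, and your domains may be unaffected.

6. Rehearse the five cold days and the plate incubation while dialyzing, so that released label cannot return. The fraction lost is 1 − (labeled fraction now / labeled fraction at the start). A poor pairing can shed about half in two days, and tuning pH from 6 to 8 is unlikely to rescue it. To mimic competition in lysate, add 1,000 equivalents of a dipeptide to a separate aliquot.

7. Pick whatever leaves each domain with the most single N-terminal label on plate day. Repeat the checks with fluorescein attached, since simple model reagents may behave differently. Standardize only if one reagent satisfies all four.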